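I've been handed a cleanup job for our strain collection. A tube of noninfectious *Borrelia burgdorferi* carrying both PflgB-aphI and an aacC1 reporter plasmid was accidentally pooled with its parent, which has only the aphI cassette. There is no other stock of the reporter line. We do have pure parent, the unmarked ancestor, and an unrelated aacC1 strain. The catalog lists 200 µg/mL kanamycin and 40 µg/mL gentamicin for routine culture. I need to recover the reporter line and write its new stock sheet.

The most important step is to find out how much gentamicin stops the pure aphI parent. That cassette can raise the minimum inhibitory concentration (MIC) from around 20 µg/mL to around 80, so the catalog recipe could keep both populations growing. The kanamycin enzyme might act weakly on gentamicin, though that explanation is untested. Either way, I should expect to need at least 80 µg/mL.

I'll put the parent on a plate with the ancestor as my sensitive reference and the aacC1 strain as my resistant one. Each gets duplicate wells at 0, 10, 20, 40, 80, 160, 320, and 640 µg/mL. To reach those concentrations, I'll mix 100 µL of drug made up at double strength with 100 µL of a 20,000 cells/mL suspension.

The plate needs at least four days at 34°C and 5% CO2 before I look through five or more dark-field views per well. Any motile cell means growth. Several days after that, I'll record which wells have shifted toward orange or yellow. My MIC is the lowest dose showing neither motility nor a change from red.

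The working dose has to reach the parent's MIC and remain well short of the resistant reference's. There should be room, since aacC1 generally protects into the hundreds of µg/mL. If the parent stops at 80, I'll use 160 with kanamycin at 200. The doubling is only a precaution for denser, longer cultures, so I'll check it by keeping a parent-only tube at the same starting density for the entire rescue.

If that tube shows no growth, I'll clone the selected mixture by limiting dilution and confirm the reporter by PCR before freezing.

The stock sheet will give the verified dose and say that anyone transforming this parent with aacC1 should start there and include a no-DNA control. It will also say to measure again for another background, another cassette, or semisolid medium.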